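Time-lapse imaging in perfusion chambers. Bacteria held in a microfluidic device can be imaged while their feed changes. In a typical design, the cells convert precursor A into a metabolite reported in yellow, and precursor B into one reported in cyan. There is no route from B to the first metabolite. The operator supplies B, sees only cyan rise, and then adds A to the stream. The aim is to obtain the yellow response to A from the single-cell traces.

This sequence measures the response to A only in the presence of B. The flat yellow trace beforehand is weak reassurance, because B may alter uptake, enzyme levels or physiology in ways that show only once A arrives.

Run four parallel chambers containing neither precursor, A, B and both. Separate chambers prevent earlier feeds from influencing later readings. Use unsaturated doses, track growth, and take mean cellular fluorescence at matched times. Then calculate:

E = (F_AB − F_B)/(F_A − F_none).

Independence predicts 1, and amplification gives more. Judge deviations across separately grown cultures. If E deviates, lower B stepwise and repeat with only the yellow sensor. Then delete any enzyme linking the pathways, rerun all four chambers and recalibrate both colors.

In Corynebacterium glutamicum ΔcatB, for example, quinate amplifies the benzoate-driven muconate signal, and deleting qsuB, which sends quinate carbon to protocatechuate, abolishes this. The evidence covers only that pair in rich medium, so other systems may show no effect or suppression. Claims about production require HPLC or LC-MS.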